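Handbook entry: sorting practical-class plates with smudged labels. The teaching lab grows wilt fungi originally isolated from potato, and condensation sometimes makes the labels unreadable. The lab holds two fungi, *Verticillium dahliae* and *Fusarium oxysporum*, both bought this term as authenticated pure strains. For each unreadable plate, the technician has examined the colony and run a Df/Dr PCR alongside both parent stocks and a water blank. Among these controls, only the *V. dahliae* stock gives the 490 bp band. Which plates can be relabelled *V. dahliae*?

1. Check where the plates came from. An unknown isolate would need its ITS sequenced and placed among trusted references, because the lookalike *Gibellulopsis nigrescens* and some other *Verticillium* species can give the same band. These plates descend from two authenticated strains that the PCR distinguishes, so sequencing is unnecessary.
2. Check that each colony is uniform and resembles its parent, because a mixed plate could also amplify.
3. Relabel the matching, band-positive plates *V. dahliae* as usual, and record the parent stock so that the name stays traceable.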